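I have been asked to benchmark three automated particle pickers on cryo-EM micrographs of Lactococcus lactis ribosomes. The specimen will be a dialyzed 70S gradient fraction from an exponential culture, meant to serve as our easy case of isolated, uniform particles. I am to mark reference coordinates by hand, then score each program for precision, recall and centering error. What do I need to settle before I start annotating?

Above all, I need to screen the dialyzed specimen for dimers before calling it a set of isolated particles. L. lactis joins ribosomes into 100S pairs through the long form of hibernation promoting factor, HPF. In one strain, if not more, those pairs are abundant on grids of the 70S fraction, even from exponential cultures. If I assume monomers, I could mark one half of a dimer and penalize a program for finding the other. I could also mistake picks between two partners for poor centering on single ribosomes.

I will start with a screening grid and choose uncrowded areas, where accidental neighbors are less confusing. There I will count a few hundred ribosomes by hand, since the programs under test should not judge their own specimen. A pair gets a dimer label only when its small subunits form the connection. I will extract the candidates in boxes wide enough for both partners and confirm the 30S contact in 2D averages. Twice the number of dimers, divided by all ribosomes counted, gives the paired share. That describes the grid rather than the solution, but the grid is what the pickers see.

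If pairs are scarce, I can keep the specimen and state that background with the scores. If they are frequent, it fails as our monomer case. My first replacement to try would be ribosomes from a mutant without HPF, or without its C-terminal domain, put through the same count.

A failed batch might still help a colleague who wants a dimer map. They could classify its dimers with those from a 100S fraction and merge them if the sets mix, picking by hand where automatic picks land off center or keep including monomers.

I will hold off on the reference coordinates until the count is done, and build the easy case only from a batch with few dimers.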